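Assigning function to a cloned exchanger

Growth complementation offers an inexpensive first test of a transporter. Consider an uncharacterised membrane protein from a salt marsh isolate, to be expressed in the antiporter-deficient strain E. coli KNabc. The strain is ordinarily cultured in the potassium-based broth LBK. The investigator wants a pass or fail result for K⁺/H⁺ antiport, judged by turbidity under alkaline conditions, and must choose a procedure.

The essential choice is to omit added KCl. At its customary 87 mM, negative controls grow at pH 8.0 and positives merely grow better. Increasing the pH to 8.5 is a poor correction, as it can eliminate true positives along with the background.

Prepare 1.0% tryptone and 0.5% yeast extract in 100 mM HEPES–Tris, pH 8.0, without supplementary KCl or NaCl. Seed it at 1% from a pH 7.0 preculture, likewise unsupplemented, at OD600 1.0. Assess turbidity after 24 hours at 37 °C.

Validate each batch with empty vector, the Na⁺/H⁺ antiporter NhaD of Halomonas alkaliphila, and either RDD or UmpAB. Each should grow at pH 7.0, but only RDD or UmpAB at pH 8.0. Otherwise, try adjusting pH or KCl first.

This separation is established in KNabc for those two antiporters, which carry both K⁺ and Na⁺, so failure of another protein to rescue does not exclude transport. Candidates that pass should proceed to an antiport measurement in everted vesicles with sodium-free KCl.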